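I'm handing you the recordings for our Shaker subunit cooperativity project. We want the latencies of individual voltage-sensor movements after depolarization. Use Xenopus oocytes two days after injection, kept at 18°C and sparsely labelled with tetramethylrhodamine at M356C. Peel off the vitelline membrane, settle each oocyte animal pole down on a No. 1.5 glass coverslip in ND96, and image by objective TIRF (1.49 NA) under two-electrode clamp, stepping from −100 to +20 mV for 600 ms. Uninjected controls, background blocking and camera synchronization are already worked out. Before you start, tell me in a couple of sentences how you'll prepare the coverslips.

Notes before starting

My default for single molecules would be bare, aggressively cleaned glass. It has little fluorescence, and No. 1.5 suits the objective. Animal pole down puts pigment between me and the yolk, and background is already handled. Polylysine would limit movement and pull more membrane into the evanescent field, but do I want tighter contact?

A peeled oocyte sticks to clean glass, much as membrane seals to a pipette. The clamp controls the interior relative to the bath, whereas every channel I image faces a thin cleft, through which its membrane must charge. With ND96 near 80 ohm centimetres, a 20 nm gap has a sheet resistance of about 40 megohms. Assuming a contact radius of 150 µm and a few microfarads per square centimetre, the centre charges over several milliseconds, and much more slowly wherever it seals. That already rivals Shaker sensor movement. Any potassium current into the cleft would add further error.

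Would I notice? Probably not from the electrodes, since most of the oocyte would clamp normally. The 600 ms step might let the sensors finish moving, giving convincing fluorescence changes with falsely long latencies. Worse, subunits sharing a delayed voltage could appear cooperative. Neither uninjected controls nor camera synchronization would expose that.

So I need a conducting path beneath the cell. A thick cushion would put the dye beyond TIRF range, but a hydrated film around 50 nm should discourage sealing at a tolerable cost in brightness. Some delay will remain, which favours imaging near the contact edge. I'm fairly confident the risk matters, though its size depends on a gap I haven't measured.

My reply will be: "I'll clean the coverslips and spin on agarose about 50 nm thick when hydrated, without polylysine, because membrane sealed against glass may reach the command voltage late and distort our latencies. I'll record near the contact edge, after confirming on a densely labelled oocyte that fluorescence there changes as quickly as on freely bathed membrane."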